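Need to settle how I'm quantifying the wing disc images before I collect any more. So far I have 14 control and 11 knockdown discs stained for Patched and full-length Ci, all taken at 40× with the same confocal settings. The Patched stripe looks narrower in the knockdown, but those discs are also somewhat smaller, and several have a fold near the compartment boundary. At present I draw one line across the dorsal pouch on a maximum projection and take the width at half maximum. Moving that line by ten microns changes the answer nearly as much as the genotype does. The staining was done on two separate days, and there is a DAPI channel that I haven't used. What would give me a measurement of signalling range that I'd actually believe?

Replace the single line with an intensity profile averaged over a broad band, aligned to the compartment boundary, and get one width per disc. Averaging should remove much of the placement noise.

- Blind the filenames, then use DAPI to find folds and select the columnar epithelium. Exclude folded regions by a fixed rule, dropping discs with too little left.
- Make an average projection over a matched depth, leaving out the peripodial layer. Maximum projections exaggerate noise and folds.
- Trace the sharp posterior edge of Ci as the boundary and straighten the image along it in Fiji. Average a band about 30 µm tall at a consistent relative position in the dorsal pouch, clear of the dorsoventral boundary.
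- Subtract the posterior signal as background, and measure from the boundary to where Patched falls halfway from its peak to the far anterior baseline. Record peak height too, since a weaker response and a shorter range are different findings.
- Measure the elevated Ci domain to its anterior half-height edge as a lower-threshold readout. A dip in Ci beside the boundary is normal.

Use Patched width in microns as the primary result, and also report it relative to pouch width. Plot width against pouch size to see whether the genotypes differ where their sizes overlap. DAPI nuclear density will give you a rough check on whether the cells are simply smaller.

Include staining day as a factor in the analysis, and normalise intensities to that day's controls. If each genotype was stained on a different day, you can't separate the two effects and should treat this set as a pilot.

Before collecting more, repeat the measurement on an adjacent band in each disc. The disagreement should now be well below the genotype difference. Then use the spread between discs to size a fresh set, with matched larval stages, parallel staining and coverslip spacers. If size still confounds things, and your design allows it, drive the knockdown dorsally with ap-Gal4 so that each disc has its own ventral control.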